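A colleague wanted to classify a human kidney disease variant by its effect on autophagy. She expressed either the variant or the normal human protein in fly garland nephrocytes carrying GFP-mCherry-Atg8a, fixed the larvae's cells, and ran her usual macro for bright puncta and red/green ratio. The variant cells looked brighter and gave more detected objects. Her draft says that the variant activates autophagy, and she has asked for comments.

The conclusion may be upside down. In this cell type, active autophagy seems to clear the reporter before large labeled vesicles can be seen. When the pathway stalls, fluorescence builds up and more pixels pass the macro's threshold. Brighter variant cells therefore point toward reduced autophagy. The ratio cannot settle the matter, because detached mCherry may persist as aggregates.

She can reuse the images if they are unsaturated and were acquired identically. She should take mean GFP over each complete cell profile at a consistent depth, remove background, and obtain one average per animal. Dividing by the mean for larvae expressing the normal protein gives an index on which lower means more autophagy and higher means less.

This interpretation has had uneven support across labs, so she should test it with neutral, Tor and Atg5 hairpins, keeping driver, temperature and UAS dosage equal. Tor should fall below neutral and Atg5 above it. Before classifying the variant, she should also compare cell sizes, check plain GFP for altered expression, and examine autophagic vesicles ultrastructurally.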